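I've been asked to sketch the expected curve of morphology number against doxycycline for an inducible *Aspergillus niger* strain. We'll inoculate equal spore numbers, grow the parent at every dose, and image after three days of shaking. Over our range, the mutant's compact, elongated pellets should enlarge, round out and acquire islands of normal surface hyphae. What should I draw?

Most people would worry that doxycycline itself alters growth, but the dosed parent controls for that.

What bothers me is that the vertical axis contains more than one trait. When traits pull against each other, their combination understates them all. I'm reminded of worms whose stimulated neurons lose tagged peptide while the scavenger cells collecting it never brighten, probably because other neurons' secretion and ongoing breakdown enter the same signal.

For me, rounding is the change at risk of being lost. It pushes the score up, while islands of long hyphae make an irregular perimeter, lowering solidity and dragging it down. If I promise a rising curve, success may be read as failed induction.

I'll draw a line that may stay flat and below the parent, noting that patchy recovery can cancel the aspect ratio improvement through solidity. Beside it go separate panels for diameter, aspect ratio and pelleted percentage, whose gaps from the parent will decide the dose ranking. The patchiness explanation rests on visual inspection, so I'll check our own pellet margins before labelling any solidity drop as either regrowth or decline.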